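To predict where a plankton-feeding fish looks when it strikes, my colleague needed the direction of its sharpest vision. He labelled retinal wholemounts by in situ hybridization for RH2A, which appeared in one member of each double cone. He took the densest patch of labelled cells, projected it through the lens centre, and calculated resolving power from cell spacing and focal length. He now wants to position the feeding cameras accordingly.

The cameras should wait. Hybridization seems to remove cones in patches, so his densest spot may merely be the best preserved. That would misdirect the visual axis, while low counts would understate resolving power, which scales with the square root of density. He should verify one RH2A member per intact pair across the retina, then map pairs per mm² in oriented, fixed, unhybridized retinas. Both predictions should be recalculated from that smoothed map's peak. Evidence on the extent of loss is sparse, so he should also compare the preparations region by region.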